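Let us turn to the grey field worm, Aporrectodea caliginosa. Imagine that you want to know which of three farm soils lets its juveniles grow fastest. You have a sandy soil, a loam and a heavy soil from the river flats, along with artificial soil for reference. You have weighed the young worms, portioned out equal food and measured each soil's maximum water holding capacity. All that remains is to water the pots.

Most of you would choose 40–60% of capacity, and for artificial soil you would be right. But a worm has to keep its body water against the pull of the pores, and narrow pores pull hard. At 60%, your heavy soil might have a matric potential around −1,600 hPa, some forty times the suction in the reference. Your growth experiment would be measuring thirst.

So give every pot the same pull. Saturate samples packed like your pots, drain them to equilibrium at a series of known suctions, and plot water content against suction. Find where artificial soil at 55% of capacity falls. That will be near −40 hPa, which we call pF 1.6. Read off each farm soil's volumetric content there, multiply by water density and divide by dry bulk density. Subtract the gravimetric content already present, multiply by dry mass, and add that much water.

Don't be alarmed to land at 65–80% of capacity. Do remember that nobody should call this an optimum on the slender evidence available. Try some wetter and drier pots to check it for your species.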